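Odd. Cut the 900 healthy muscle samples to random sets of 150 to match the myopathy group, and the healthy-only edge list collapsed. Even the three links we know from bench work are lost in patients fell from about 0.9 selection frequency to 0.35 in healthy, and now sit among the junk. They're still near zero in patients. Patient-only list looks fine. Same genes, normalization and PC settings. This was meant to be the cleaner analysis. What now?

My best bet is that I threw away the power on the healthy side. At 150 samples PC misses modest edges, and a healthy-only edge has to be detected in healthy to score. The patient-only list survives because those data never shrank.

I should choose the resampling by the direction of the comparison.

- For healthy-only edges, I'll bootstrap each group at its full size, 900 and 150, 200 or more times, and rank by healthy minus patient frequency, favouring edges selected in roughly 80% of healthy runs.
- For patient-only edges, I'll keep the healthy sets of 150, drawn without replacement, and subtract their frequencies from the bootstrapped patient ones. Here matching tends to lower what I subtract without costing power in patients.
- Weak shared edges can still look healthy-only, and that 0.35 warns me that absence in patients is weak evidence alone. So I'll fit each candidate on all 1,050 samples, regressing the target on its likely parents from either group with disease interactions, and rank by the difference. Those p-values will be optimistic after selection.

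The quick check is to run healthy subsets of 150, 300, 450 and 700. The three bench links should climb steadily. If they don't, I'll check whether the subsampling code scrambles or duplicates samples, then stratify by batch and muscle site.

If patient intervals cover both zero and the healthy effect, I'll call that edge unresolved and try a joint fit.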